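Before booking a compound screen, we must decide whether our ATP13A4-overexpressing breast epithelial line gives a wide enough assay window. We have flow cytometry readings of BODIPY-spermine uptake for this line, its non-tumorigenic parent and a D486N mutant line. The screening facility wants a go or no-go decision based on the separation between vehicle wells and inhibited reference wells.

The usual reference is benzyl viologen, but it can leave uptake by overexpressed ATP13A4 untouched despite inhibiting native uptake in other cells. The window would then look close to zero, and you would reject a usable line.

1. Pretreat reference wells with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, for 30 minutes, because this spermidine analog competes for uptake.
2. Give all three lines both MGBG and vehicle conditions. The catalytically dead mutant reveals effects unrelated to pumping.
3. Add 1 µM probe for two hours, wash and read. Check viability, because overexpression sensitizes cells to MGBG.
4. Subtract mutant from wild-type fluorescence under each condition. The vehicle gap is the available window, and 1 − (MGBG gap/vehicle gap) is the fraction your reference blocks.
5. Proceed if reference and vehicle wells separate well beyond replicate scatter. If only the mutant separates, titrate MGBG within tolerated doses before rejecting the line, since blockade may be partial.

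Pilot both drugs on one plate first, as the overexpression evidence covers only one cell background.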